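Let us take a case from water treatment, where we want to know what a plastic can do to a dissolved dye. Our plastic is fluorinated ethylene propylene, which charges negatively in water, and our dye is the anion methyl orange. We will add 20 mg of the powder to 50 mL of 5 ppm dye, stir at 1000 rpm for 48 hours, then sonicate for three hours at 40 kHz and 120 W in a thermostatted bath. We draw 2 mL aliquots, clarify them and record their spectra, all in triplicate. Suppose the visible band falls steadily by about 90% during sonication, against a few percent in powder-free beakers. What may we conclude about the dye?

First we ask whether the powder could simply hold the missing dye. We start with 0.25 mg, about 0.76 µmol, so a 90% loss is roughly 4 × 10¹⁷ molecules. At about 1 nm² each, they need 0.4 m². Our 20 mg of nonporous powder, assuming particles of 1–10 µm, offers only about 0.006–0.06 m², so even a full monolayer falls well short. Much finer particles would narrow the gap, but a negatively charged fluoropolymer binds this anion poorly. We have also allowed 48 hours for adsorption beforehand. Sonication may expose more surface, but hardly enough to take up 90%.

Next we set ultrasound alone beside ultrasound with powder. Treating both as first order, a 90% loss in three hours gives roughly 0.8 per hour, whereas a few percent gives roughly 0.01 per hour. The bath alone therefore supplies only a percent or two of the rate.

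We may conclude that the dye is being chemically transformed, with its azo chromophore destroyed in a process that the powder strongly promotes under sonication. Colour loss does not establish mineralisation, since colourless aromatic fragments may remain, nor does it tell us whether the powder acts through contact charging or enhanced cavitation.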